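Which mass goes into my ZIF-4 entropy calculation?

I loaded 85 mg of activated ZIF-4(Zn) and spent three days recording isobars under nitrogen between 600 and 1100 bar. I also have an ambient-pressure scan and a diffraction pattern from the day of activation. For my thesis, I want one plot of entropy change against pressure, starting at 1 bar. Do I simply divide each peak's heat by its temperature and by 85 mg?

Best answer: That gives ΔS(total), but much of your 85 mg may no longer transform. Nitrogen enters ZIF-4 and can alter it lastingly within hours, well below published amorphization or recrystallization thresholds. The transition can rise by tens of kelvin, and half or more of the mass can become inactive, partly as a dense polymorph. Your activation-day data therefore describe a different material.

First rescan the recovered powder at ambient pressure, searching well above the original transition for a peak that may be only a tenth as large. This supplies the 1 bar point for your plot. Show the fresh value separately.

Next, collect quantitative diffraction above and below the new transition. Find the dense phase and the porous phase that fails to switch, each as a fraction of total mass. Calculate f = 1 − w(dense) − w(untransformed), and plot both ΔS(total) and ΔS(active) = ΔS(total)/f. The latter is a lower bound if some inactive material escapes quantification.

If you also fit dT/dp, use only pressurized points, since some gas probably escapes on venting.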